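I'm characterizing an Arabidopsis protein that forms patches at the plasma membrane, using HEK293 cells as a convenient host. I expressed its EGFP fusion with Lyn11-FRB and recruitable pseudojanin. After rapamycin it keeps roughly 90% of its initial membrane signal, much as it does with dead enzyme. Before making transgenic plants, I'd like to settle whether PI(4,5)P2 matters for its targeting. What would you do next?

First find out how much protein reaches the membrane when Lyn11-FRB is absent. That anchor can lower localization by itself. Both of your groups carry it, and percentages of initial signal cannot show what was lost before filming.

Prepare dishes with the fusion alone, fusion plus anchor, the whole system, and free EGFP, keeping expression, DNA amount and timing equal. Score each as 100 × M/(M + C), where M and C are mean membrane and cytosolic brightness. Compare the raw scores and inspect the patches. A shift toward free EGFP means rapamycin had less to release. This effect is sparsely documented, so your protein may well be spared.

Next, leave out the anchor and express the fusion for about 14 hours with constitutively active 5-phosphatase IV, its inactive version, or no enzyme. In parallel dishes, confirm that a PI(4,5)P2 probe detaches and a phosphatidylserine probe remains.

If only the active enzyme reduces localization, keep PI(4,5)P2 in your plans for the plants, remembering that prolonged depletion can act indirectly.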